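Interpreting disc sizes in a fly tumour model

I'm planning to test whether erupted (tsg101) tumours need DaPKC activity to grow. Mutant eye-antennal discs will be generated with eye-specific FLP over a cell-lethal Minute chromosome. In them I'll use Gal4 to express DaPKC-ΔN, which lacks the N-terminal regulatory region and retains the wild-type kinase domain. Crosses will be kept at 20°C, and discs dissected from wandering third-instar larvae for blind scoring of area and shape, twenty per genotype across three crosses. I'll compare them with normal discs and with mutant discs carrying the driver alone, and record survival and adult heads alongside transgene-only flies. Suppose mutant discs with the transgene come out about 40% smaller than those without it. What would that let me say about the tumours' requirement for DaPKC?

Consider what a tumour cell experiences once Gal4 switches on. It still has its own DaPKC, and now makes an additional, catalytically competent version. The missing N-terminal region normally supplies the inhibitory pseudosubstrate and the Par-6 binding that helps position the kinase. The cell therefore receives unrestrained, mislocalised DaPKC activity, which can phosphorylate substrates such as Lgl in the wrong places. Keeping crosses at 20°C lowers the dose but does not turn the construct into an inhibitor.

Could it nevertheless compete with endogenous DaPKC? To mimic loss of function, that effect would have to outweigh its own activity, which is unlikely when it can phosphorylate the substrates it binds. More plausibly, cells already struggling with trafficking and polarity suffer further disruption, then die, are extruded or divide less. Your transgene-only flies would reveal general toxicity, but normal heads would not exclude harm specific to mutant cells.

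Those cells also grow until the larva wanders, and tumours delay that moment. If the transgene shortened the delay by a day or two, that could account for much of a 40% difference, so record age at dissection.

You could say that expressing deregulated DaPKC reduces erupted disc size, but not that the tumours require DaPKC activity. To test that requirement, use validated DaPKC RNAi or kinase-dead, membrane-targeted DaPKC-CAAX-DN. Confirm reduced activity with a substrate phosphorylation readout, measure death and proliferation in age-matched discs, and check whether tumours are affected more than normal discs given the same inhibition.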